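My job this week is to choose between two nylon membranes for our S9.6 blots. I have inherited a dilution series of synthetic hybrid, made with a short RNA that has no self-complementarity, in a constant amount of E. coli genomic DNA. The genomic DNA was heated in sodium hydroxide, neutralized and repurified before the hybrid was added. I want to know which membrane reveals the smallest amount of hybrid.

The hot alkali is the detail that matters, because it hydrolyzes cellular RNA. Ordinary kit preparations can retain double-stranded RNA that lights up with S9.6, and with those I would treat everything with RNase III and score only what RNase H then removes. This carrier has lost its RNA, and the spike cannot form RNA duplexes, so those digests would gain me nothing.

I will spot the series on both membranes, develop them together, subtract carrier-only spots, and pick the membrane that reproducibly shows the lowest amount above background.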